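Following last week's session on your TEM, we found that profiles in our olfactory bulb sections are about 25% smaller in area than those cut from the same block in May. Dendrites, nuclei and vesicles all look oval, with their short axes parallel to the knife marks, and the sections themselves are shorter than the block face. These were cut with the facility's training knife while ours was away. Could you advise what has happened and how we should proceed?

This is almost certainly compression during sectioning, most likely because the training knife has a duller edge or larger included angle than yours. Shortening parallel to the knife marks is characteristic, and sections shorter than the block face place the problem at the microtome. Your block should be unharmed.

The best course is to recut with your own knife or a sharp 35° diamond. Trim a face about 0.5 mm wide or less, set the manufacturer's clearance angle (usually 6°), and cut at 60 to 70 nm and about 0.6 to 1 mm/s. Compare section length with the block face before collecting. If some shortening remains, relax the floating sections with a heat pen or chloroform vapour under suitable extraction, ideally matching what you did in May. If it persists with a good knife, try an oscillating diamond.

The existing sections remain useful for qualitative work, but please don't pool their areas or densities with the May data. If recutting is impossible, divide section length by block face length and stretch the images along the knife marks by the reciprocal, about 1.33 for a ratio of 0.75. Check that vesicles become round on average, and report the correction. Apply the same roundness check to the May images, since they may have some compression too.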